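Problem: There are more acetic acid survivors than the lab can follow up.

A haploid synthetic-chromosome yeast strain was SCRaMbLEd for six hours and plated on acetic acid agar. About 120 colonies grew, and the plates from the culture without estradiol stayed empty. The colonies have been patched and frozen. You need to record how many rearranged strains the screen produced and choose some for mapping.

The usual shortcut is to log all 120 as rearranged, but empty control plates establish only that survival depended on the treatment. Induction favors cells that avoid recombination, and these may form the majority of your patches. How often this happens under different stresses is poorly known, so check your own set.

For existing colonies, choose a random sample and amplify across loxPsym sites, which can reveal inversions as well as deletions. Sequence several isolates that look unchanged, inspecting split reads and coverage. Calculate p + (1 − p)q, with p the share positive by PCR and q the share of sequenced negatives that prove rearranged. State the counts and uncertainty, and take confirmed isolates forward to backcrossing.

For the next screen, the most useful change is to select for Cre activity along with tolerance. Add a URA3/LEU2 cassette between oppositely oriented wild-type loxP sites, so that inversion turns Ura+ cells heritably Leu+. Use leucine-free agar with just enough acid to block the parent. Expect few colonies, strongly enriched for rearrangements, and genotype a sample of those too.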